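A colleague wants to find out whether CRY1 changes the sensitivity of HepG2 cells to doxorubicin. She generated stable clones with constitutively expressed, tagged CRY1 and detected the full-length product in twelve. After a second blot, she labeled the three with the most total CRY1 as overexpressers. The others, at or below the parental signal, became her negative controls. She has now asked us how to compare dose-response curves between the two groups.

Total CRY1 in a stable line does not reliably indicate CRY1 activity. By inhibiting CLOCK-BMAL1, the introduced protein curtails both native CRY1 production and the supply of stabilizing PER. Strong repression can then coexist with plentiful mRNA and less protein than the parent has. Her negative group may therefore contain active clones, which could conceal a real effect on drug response.

She should rebuild the groups before fitting curves, with no abundance requirement. All twelve clones need DBP qPCR, normalized to a nonglycolytic gene and compared with parental and empty-vector cells grown the same way. Those showing repeatable repression outside the control range qualify, particularly if PER1, PER2 and endogenous CRY1 are down and BMAL1 is up. Nonresponders should be set aside. A weak blot alone proves nothing either, since the decrease is poorly documented and silencing is possible. Total CRY1 mRNA will help her check that.

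With membership fixed independently of drug response, she can estimate an IC50 for each qualifying clone and compare these with empty-vector lines, treating clones as the replicates.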